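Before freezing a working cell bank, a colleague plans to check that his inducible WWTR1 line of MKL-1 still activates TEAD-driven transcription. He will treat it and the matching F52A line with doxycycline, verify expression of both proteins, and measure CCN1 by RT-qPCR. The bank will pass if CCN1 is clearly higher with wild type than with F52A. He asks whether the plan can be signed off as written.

A TEAD-binding mutant can be a sound baseline for one readout and a misleading one for another. In MKL-1, F52A increases large T and small T transcripts, which wild-type WWTR1 decreases. Anyone sizing T antigen repression against the mutant therefore gets too large an answer and should compare both constructs with induced GFP instead.

This bank will be judged on CCN1. Wild-type WWTR1 induces that TEAD target in MKL-1 and F52A does not, so the mutant is a suitable negative control. It also matches the purpose well, because it supplies nearly the same protein without the TEAD binding that he wants to verify.

The routine procedure will do.

1. He should split each line into replicate flasks from the passage to be frozen, keeping the cells destined for the bank free of doxycycline.
2. Half of the test flasks should receive 2 μg/mL doxycycline for 3 days, with the rest left untreated.
3. At harvest, he should take one portion for the WWTR1 expression check and another for RNA.
4. He should measure CCN1 and a stable housekeeping transcript, then subtract the housekeeping Ct from the CCN1 Ct to obtain ΔCt.
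5. With efficient primers, the fold difference between the induced lines is 2 raised to the power of (F52A ΔCt minus wild-type ΔCt).
6. The untreated flasks will show whether that difference depends on doxycycline.

A GFP line would add work without altering this decision. The plan is approved as written, and he should freeze the bank if both proteins are expressed and wild type gives consistently higher CCN1.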